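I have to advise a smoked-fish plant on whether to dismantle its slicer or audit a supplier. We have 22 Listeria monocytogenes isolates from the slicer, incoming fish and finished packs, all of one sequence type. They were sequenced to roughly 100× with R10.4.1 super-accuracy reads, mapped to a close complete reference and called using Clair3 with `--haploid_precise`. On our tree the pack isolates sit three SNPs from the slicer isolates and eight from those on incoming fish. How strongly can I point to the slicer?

In nanopore data from pure cultures, Clair3 can mistake a real SNP for a heterozygous site, which `--haploid_precise` removes without warning. Loss from all carriers pulls groups together, while loss from some invents differences if blanks are read as reference. Either could overturn your five-SNP margin.

Before advising the plant, call the alignments again with PACU. Filter each call set at about 0.8 allele frequency, with its own quality threshold. Combine the sites from both, because Clair3's list cannot lead you to SNPs it always dropped. Count bases at those sites in all 22 isolates, entering N wherever a clear majority on both strands is lacking. Include repeats with unique mapping and ordinary depth.

Examine conflicts by running Clair3 without the haploid flag. Reinstate only heterozygous calls backed by PACU and the reads, since wholesale acceptance mostly adds errors. This rescue is reasoned but unbenchmarked, so verify key isolates with Illumina.

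Finally, build a tree per caller and cross-check with polished assemblies. Favour the slicer if the grouping holds throughout and sampling dates fit. Otherwise, report the source as unresolved.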